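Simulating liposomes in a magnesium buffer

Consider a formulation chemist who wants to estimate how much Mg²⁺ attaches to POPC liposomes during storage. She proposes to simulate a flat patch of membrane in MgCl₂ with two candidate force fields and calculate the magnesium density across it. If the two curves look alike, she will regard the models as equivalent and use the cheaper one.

Similar density curves do not guarantee similar binding. For calcium on POPC, CHARMM36-NBFIX binds far fewer ions than prosECCo75, although their profiles are close. Whether this extends to magnesium, or beyond the CHARMM family, is an open question, so direct contact counts are the place to start.

First calculate the radial distribution function between Mg²⁺ and the phosphate and carbonyl oxygens, and take its first minimum as the cutoff. The calcium value is 0.325 nm, but the smaller magnesium ion needs its own. Count the ions inside that distance of any selected oxygen, average over frames and divide by the number of lipids. Plot this against the concentration measured far from the patch.

Next check that individual ions bind and unbind repeatedly. Magnesium exchanges its inner-shell water slowly, so an unchanging count, even zero, may reflect only the starting arrangement. Without exchange, more sampling is needed.

The chemist should treat the models as equivalent for direct binding only if their well-sampled counts agree at the same bulk concentration.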